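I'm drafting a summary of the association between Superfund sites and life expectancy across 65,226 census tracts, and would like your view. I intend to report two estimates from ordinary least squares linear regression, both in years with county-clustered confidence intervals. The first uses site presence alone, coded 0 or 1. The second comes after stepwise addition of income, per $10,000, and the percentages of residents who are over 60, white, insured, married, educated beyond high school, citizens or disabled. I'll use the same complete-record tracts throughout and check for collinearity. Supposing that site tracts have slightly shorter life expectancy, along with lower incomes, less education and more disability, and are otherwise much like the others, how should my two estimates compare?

I first ask what separates site tracts from the others besides the site. They have lower incomes, less education and more disability, all of which go with shorter lives. The unadjusted coefficient is simply the difference in mean life expectancy, so it includes those disadvantages. The other covariates are roughly balanced and should move it little.

Can I attribute a change between the estimates to adjustment? The tracts are identical, so any selection from missing records is shared, and both coefficients are in years. In least squares, the change equals the sum of each added covariate's coefficient multiplied by its mean difference between the groups. Here the three main contributions all point the same way. County clustering affects only the intervals.

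I do wonder about curvature, since life expectancy tends to flatten at higher incomes. A linear term could leave some confounding, and that error needn't cancel between groups with different incomes. To reverse the direction of adjustment, though, the fit would have to get the overall socioeconomic gradient essentially backwards across the range where the groups differ. With broadly monotonic relationships and overlapping groups, that is unlikely. Curvature could shift the size of a small remainder, but not my expected ordering.

I also consider that disability might partly result from exposure, so adjusting for it could remove some real effect. That limits a causal reading, but the coefficient still moves in the same direction.

So I expect a small negative unadjusted estimate and a less negative adjusted one, probably closer to zero, with most of the movement coming from income, education and disability. It could reach or cross zero if those differences account for the whole gap, which your suppositions don't settle. I'd report both as planned, describing the second as the association remaining among tracts with similar measured characteristics.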